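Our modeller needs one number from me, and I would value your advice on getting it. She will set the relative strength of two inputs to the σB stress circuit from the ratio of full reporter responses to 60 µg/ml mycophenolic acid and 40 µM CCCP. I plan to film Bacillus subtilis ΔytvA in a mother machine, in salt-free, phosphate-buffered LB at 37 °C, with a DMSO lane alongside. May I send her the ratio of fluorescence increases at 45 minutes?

That ratio would make her mycophenolic acid input far too weak. In your strain and device, this drug takes about three hours to reach half-maximum and stays high, whereas CCCP gets halfway within half an hour and later fades.

Measure the tubing delay with dye and count from drug arrival. Pilot all three lanes, imaging every ten minutes for at least ten hours, and continue if the mycophenolic acid curve is still rising. Subtract each baseline, divide the mycophenolic acid plateau by the early CCCP peak, and send her that ratio with both time courses.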